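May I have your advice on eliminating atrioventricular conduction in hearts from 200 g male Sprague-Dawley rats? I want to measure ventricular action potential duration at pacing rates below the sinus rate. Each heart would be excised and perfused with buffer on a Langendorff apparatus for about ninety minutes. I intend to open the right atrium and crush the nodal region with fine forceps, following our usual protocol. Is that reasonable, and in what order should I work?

Yes, it is. The difficulty with destroying this node in rats of that strain, sex and weight arises during survival surgery, when an electrosurgical needle is embedded in the heart at 20–25 W. It often sticks, and the animal bleeds to death. Not every lab sees this, so people doing that operation should pilot their choice between a needle and a blunt tip held on the surface.

Your hearts will already be outside the body, and you will make the lesion mechanically. There is no energized needle to stick and no animal to lose through bleeding. Work in the ordinary order:

1. Prepare warm, oxygenated buffer and clear all bubbles from the perfusion line.
2. Give heparin and deep terminal anesthesia according to your approved protocol, then excise the heart into cold buffer.
3. Cannulate the aorta promptly, keeping the cannula above the valve, and start retrograde perfusion at 37 °C.
4. Attach the recording electrodes and let rhythm and coronary flow stabilize.
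5. Open the right atrium and identify the coronary sinus opening and the septal leaflet of the tricuspid valve. Together with the tendon of Todaro, these outline the triangle of Koch, with the node near its apex.
6. Pinch that region with the forceps while watching the trace. Complete block appears as atrial activity with no fixed relationship to the slower ventricular beats. If conduction persists, reposition and pinch again.
7. Find the ventricular capture threshold and pace at about twice that strength. Choose rates above the escape rate so that spontaneous beats don't compete.
8. Allow the action potential to reach a steady state at each rate before measuring it, and apply your normal exclusion criteria for failing preparations.

This gives you the control of ventricular rate that the experiment requires. Keep the forceps and go ahead with your usual protocol.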